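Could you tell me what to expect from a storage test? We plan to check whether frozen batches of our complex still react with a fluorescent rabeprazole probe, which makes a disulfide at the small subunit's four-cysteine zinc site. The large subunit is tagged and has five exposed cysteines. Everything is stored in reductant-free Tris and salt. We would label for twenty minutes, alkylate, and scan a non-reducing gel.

Most people would worry about reductant carried over from storage, but your buffer has none. My concern is the time that a detachable label spends among other possible carriers. Such a label can end up marking bystanders. In zebrafish, injured muscle fibres can glow after fluorescent precursor cells are killed, probably because they take in the spilled protein.

Your bystanders are the free cysteines, which can pull the probe off the zinc site by disulfide exchange. Expect a weak, diffuse small subunit and some signal on the large one, even in a good batch. You might discard sound protein.

Cap those thiols with N-ethylmaleimide (NEM) first. The zinc ligands mostly escape capping and still react with the probe. Combine 10 µL of protein at 0.2 mg/mL with 10 µL of fresh 40 mM NEM for 10 minutes at room temperature. With the NEM still present, add 10 µL of 3 µM probe, then non-reducing sample buffer 2.5 minutes later. This much NEM destroys some sites, so score each batch simply as reactive or unreactive.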